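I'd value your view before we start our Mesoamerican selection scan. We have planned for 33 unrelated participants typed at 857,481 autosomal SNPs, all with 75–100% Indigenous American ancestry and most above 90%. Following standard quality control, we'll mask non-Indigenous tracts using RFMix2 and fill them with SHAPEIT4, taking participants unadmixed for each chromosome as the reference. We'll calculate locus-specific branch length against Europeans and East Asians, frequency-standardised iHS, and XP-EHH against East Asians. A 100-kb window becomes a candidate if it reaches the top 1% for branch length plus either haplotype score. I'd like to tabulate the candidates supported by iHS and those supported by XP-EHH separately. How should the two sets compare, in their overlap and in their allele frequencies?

Both haplotype statistics were developed on densely genotyped, phased samples with little recent admixture. They assume that long shared haplotypes reflect population history and were not introduced by processing. Filling masked tracts from a small internal reference could strain that assumption, because copying haplotypes inflates homozygosity. However, with most participants above 90% Indigenous ancestry, only about three to seven of the 66 chromosomes would be filled at a typical locus, as a rough estimate. Those copies tend to follow existing frequencies, shifting them by a few percentage points. That could move borderline windows but is unlikely to reshape either set. Candidates with unusually heavy masking or few reference donors deserve individual inspection.

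The larger difference lies in what each statistic requires. iHS compares haplotypes carrying the two alleles within one population, so both must remain reasonably common. It works best on incomplete sweeps and loses power near fixation, where only a handful of alternative chromosomes remain. XP-EHH compares populations and stays sensitive when a haplotype is nearly or completely fixed in Mesoamericans but not in East Asians. The shared branch-length requirement favours differentiated alleles in both sets and raises their overlap somewhat, without removing this distinction.

The two sets should therefore overlap only partly, probably in a minority of windows. iHS candidates should mostly carry putatively selected haplotypes at intermediate to moderately high frequencies, roughly 40–80%, while XP-EHH candidates should lean towards 80% and above. Shared windows should cluster around high-frequency but incomplete sweeps. Tabulating iHS-only, XP-EHH-only and shared candidates is sensible, and support from just one score does not count against a candidate.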